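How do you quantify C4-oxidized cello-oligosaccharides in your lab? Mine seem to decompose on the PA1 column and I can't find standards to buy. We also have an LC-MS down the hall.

I'd use the LC-MS with a porous graphitized carbon column and make the standard enzymatically. The decomposition is real: alkaline eluent degrades C4-oxidized products, partly to native oligosaccharides one residue shorter.

1. Incubate 1 mM cellopentaose with about 1 µM NcLPMO9C and 1 to 2 mM ascorbate overnight at pH 6. This gives mainly C4-oxidized dimer and equimolar cellotriose, so quantifying cellotriose on the carbon column calibrates your standard. Freeze it in aliquots.

2. Stop sample reactions by ultrafiltration, avoiding heat and alkali. For a single total, first trim longer products with NcLPMO9C only if you can correct for the new oxidations it introduces. Otherwise, report them as dimer equivalents, which is semiquantitative.

3. Start with a gradient of 0 to 30% acetonitrile in dilute ammonium acetate over 30 minutes. Calibrate in blank reaction matrix to account for ion suppression.

4. Follow the dimer's sodium adducts at m/z 381 (hydrate) and 363 (ketone), checking for ammonium adducts too. Cellobionic acid also gives 381, so confirm that it separates.

If you only need comparisons between samples, the PA1 is still usable. Calibrate the late C4-derived peaks with the same standard, keeping gradient and temperature identical so degradation is reproducible. If you can't get NcLPMO9C, report relative areas against one frozen reference digest.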